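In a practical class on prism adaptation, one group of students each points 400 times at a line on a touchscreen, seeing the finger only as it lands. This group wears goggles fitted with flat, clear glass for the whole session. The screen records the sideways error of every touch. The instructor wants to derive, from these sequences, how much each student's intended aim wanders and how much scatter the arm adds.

The natural first choice is two constant variances, and here it is appropriate. It can fail when a perturbation enlarges the fast learning state, apparently raising planning noise. Flat glass imposes no perturbation.

A touch is aim plus execution noise, y = x + v. Retention a, correction b and planning noise w give x_next = ax − by + w. Let Var(v) = σ² and Var(w) = s².

If x ~ N(m, P), then y ~ N(m, S), where S = P + σ². Conditioning on y and stepping forward gives:

```
m_next = a[m + P(y − m)/S] − by
P_next = a²Pσ²/S + s²
```

Maximize the product of the touch densities over a, b, σ² and s².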